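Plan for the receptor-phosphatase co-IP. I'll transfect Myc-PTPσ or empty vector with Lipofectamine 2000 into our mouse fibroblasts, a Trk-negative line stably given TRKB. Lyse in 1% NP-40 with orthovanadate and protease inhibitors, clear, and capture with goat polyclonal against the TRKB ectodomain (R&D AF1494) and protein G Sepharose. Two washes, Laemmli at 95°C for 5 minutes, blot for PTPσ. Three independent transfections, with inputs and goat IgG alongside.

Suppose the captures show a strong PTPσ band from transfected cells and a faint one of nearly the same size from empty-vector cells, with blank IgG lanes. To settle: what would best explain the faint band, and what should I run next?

PTPσ can enter this experiment from the plasmid or from the fibroblasts' own Ptprs gene, whose expression is not confined to neurons. Empty vector removes only the first source. Both forms would dissolve in NP-40, accompany TRKB onto the beads, elute in Laemmli buffer and react with a PTPσ antibody that recognizes the mouse protein. A Myc tag adds only about 1 kDa, so equivalently processed forms would run almost together. Losses during clearing and washing would weaken the bands without creating one.

The capture could in principle bring down another receptor, since a polyclonal against TRKB might recognize TRKA. That would require enough TRKA to carry detectable phosphatase, and this line is Trk-negative apart from the introduced TRKB, so the concern does not apply.

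Two washes could leave some lysate behind, and boiling releases goat antibody that a secondary might detect. Both should also produce signal with an equal amount of goat IgG, so the blank lanes argue strongly against them. Those lanes cannot exclude weak recognition of something enriched only by anti-TRKB, including TRKB itself, but that requires both cross-reactivity and a coincidence of size, making it less likely.

The faint band is best explained by endogenous PTPσ co-precipitating with TRKB. A matching band in a longer exposure of the empty-vector input would support this. The next experiment is to repeat the co-IP without PTPσ plasmid after Ptprs knockdown or knockout, alongside a non-targeting control, confirming depletion in the inputs and equal TRKB recovery. The band should fade or disappear. Reprobing the existing samples for Myc should show signal only in the transfected lanes, excluding spillover, and a capture from the parental line lacking TRKB should be blank, confirming that recovery depends on the receptor.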